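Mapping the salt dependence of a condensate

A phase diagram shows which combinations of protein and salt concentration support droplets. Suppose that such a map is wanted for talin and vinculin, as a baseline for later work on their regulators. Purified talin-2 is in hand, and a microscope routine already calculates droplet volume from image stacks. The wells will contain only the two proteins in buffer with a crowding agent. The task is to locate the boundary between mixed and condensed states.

A boundary can be located only if part of the grid condenses, and that depends chiefly on the vinculin construct. Two contacts fasten its head to its tail. With either intact, even the low-salt wells will be essentially empty. The widely used N773A/E775A mutant loosens just one, so a blank map made with it would reflect residual autoinhibition.

Begin by making full-length human vinculin with N773A, E775A, K944Q, R945Q and K1061Q. The three tail changes complete the opening needed to engage closed talin. Do not shorten the protein to its D1 domain, which binds talin without producing droplets. Keep the dimerisation domain of talin-2 as well.

Next, establish a reference condition. Combine the protein stocks before diluting into 10 mM imidazole (pH 7.5), 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), supplemented with an oxygen scavenger. A reasonable first range is 1 to 6 µM of each protein at equal molarity. Measure total droplet volume after an hour at room temperature.

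Then validate the objects being counted. They should be round, merge on contact and regain fluorescence after bleaching. They should be absent with wild-type vinculin, or when the talin-binding mutation A50I is added to the other five. Talin that cannot dimerise should condense far less.

Finally, repeat the protein series at increasing KCl concentrations, keeping the incubation time fixed. Plot the actual final salt concentration, including what the stocks contribute. Otherwise, wells with more protein may also contain more salt and distort the map. Draw the boundary between wells with and without droplets.

Label the diagram with the construct used. The need to release both contacts is known for low-salt, crowded conditions in vitro, so the map should not be read as a prediction for wild-type vinculin in cells.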